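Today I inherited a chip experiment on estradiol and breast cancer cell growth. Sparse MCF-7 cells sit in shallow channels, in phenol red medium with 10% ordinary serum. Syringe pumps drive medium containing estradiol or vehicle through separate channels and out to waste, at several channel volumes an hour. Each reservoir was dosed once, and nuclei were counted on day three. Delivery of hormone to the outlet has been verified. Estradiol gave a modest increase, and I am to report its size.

I should report the ordinary ratio of treated to vehicle counts and leave the protocol as it is. For each independent run, I will average the estradiol channels, divide by the average of the vehicle channels, and then summarize the ratios across runs with a confidence interval.

A modest response in ordinary serum did make me stop and think. When these cells spend days in standing medium, their secreted factors build up and dampen the growth response to estradiol. In a static plate, I would deal with that by seeding sparsely and replacing all the medium daily.

Here, however, the liquid passes over the cells once and goes to waste several times an hour. There is no old medium to remove, and dosing the reservoir once still gives the cells a continuous fresh supply. A manual exchange would add only disturbance.

I will make the usual checks that starting counts and flow rates matched and that no channel became confluent. Then I will state the increase as measured, for this serum and flow rate.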